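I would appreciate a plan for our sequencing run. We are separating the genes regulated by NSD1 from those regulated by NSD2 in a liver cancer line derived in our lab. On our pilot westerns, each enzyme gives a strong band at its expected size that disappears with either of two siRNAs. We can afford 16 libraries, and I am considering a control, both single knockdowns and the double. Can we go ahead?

Yes, go ahead with all four conditions. I would remove an arm if its enzyme were undetectable beforehand, because the resulting gene list would probably consist of noise and off-target responses. That is the concern in HepG2, where NSD1 message sits at roughly a hundredth of TBP or lower, whatever phenotypes have been reported. It does not extend automatically to other liver cancer lines. Your correctly sized bands, lost with independent siRNAs, show that your cells make both proteins and that you can deplete them.

1. Assign four biological replicates each to the non-targeting control, NSD1 knockdown, NSD2 knockdown and double knockdown. Transfect one complete set on each of four occasions.
2. Hold total siRNA constant. Give each targeting siRNA the same dose in the single and double conditions, and make up the difference with non-targeting siRNA.
3. Harvest at the time that worked in your pilot, taking RNA, protein lysate and histones from matched wells.
4. Verify depletion in these actual samples, especially the double knockdown. Measure H3K36me2 relative to total H3.
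5. Prepare libraries from intact RNA in one batch and sequence them as a single pool.
6. Fit a count model with terms for transfection occasion, NSD1 knockdown, NSD2 knockdown and the interaction between the knockdowns. Correct for multiple testing.
7. Compare effect sizes across arms. Genes responding mainly to one single knockdown are candidates for dependence on that enzyme. Genes responding mainly to the double suggest overlapping functions, which the interaction term helps you assess.
8. Confirm the most important genes by RT-qPCR using your second siRNA for each enzyme, or by rescue.

Report the assignments as applying to this line, since the balance between the two enzymes may differ elsewhere. You can book the run now.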